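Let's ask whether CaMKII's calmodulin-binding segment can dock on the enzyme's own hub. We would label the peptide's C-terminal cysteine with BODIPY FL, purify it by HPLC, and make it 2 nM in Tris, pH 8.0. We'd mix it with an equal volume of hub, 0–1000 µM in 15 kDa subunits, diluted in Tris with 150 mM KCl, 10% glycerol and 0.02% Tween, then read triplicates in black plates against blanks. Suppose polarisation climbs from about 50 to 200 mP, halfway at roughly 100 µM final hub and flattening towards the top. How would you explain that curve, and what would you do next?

Let's follow the peptide. It first waits at 2 nM in plain Tris, where a cationic, partly hydrophobic molecule may stick to the tube. That would cost us signal, but polarisation is a ratio, and the midpoint hardly depends on tracer concentration when hub is in such excess. Losses matter only if fluorescence approaches the blank, which we can check from the raw intensities.

After mixing, our peptide is at 1 nM or less in about 75 mM KCl, 5% glycerol and 0.01% Tween, with up to 500 µM hub subunits. Alone, it tumbles quickly during the dye's lifetime of roughly 5 ns. On a ring of around 200 kDa it barely turns, although the dye can still wobble on its linker. Such weak binding should equilibrate within seconds, well before we read the plate.

Could it merely be feeling a thicker solution? Our highest hub concentration is 7.5 mg/mL, which should raise viscosity by only a few percent. Going from 50 to 200 mP would need a severalfold change, and viscosity would not produce this flattening. Glycerol and detergent are also constant across the series.

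Could the dye be doing the docking? BODIPY is hydrophobic, and weak affinities deserve a specificity check. However, the dye would have to supply most of the binding energy, and a long amphipathic peptide offers far more contact surface, so peptide binding is likelier.

We would therefore read the curve as weak, saturable binding of the segment to the hub, with an apparent Kd of roughly 100 µM in subunits. The top point is only about 80–85% saturated, so we should fit the plateau. This affinity could matter in the holoenzyme, where tethering can give millimolar local concentrations. Next we would compete with unlabelled peptide, titrating to several hundred micromolar or more near the hub midpoint, and expect polarisation to fall. A dye-only control would check the label, and peptide and hub mutations would then locate the docking site.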